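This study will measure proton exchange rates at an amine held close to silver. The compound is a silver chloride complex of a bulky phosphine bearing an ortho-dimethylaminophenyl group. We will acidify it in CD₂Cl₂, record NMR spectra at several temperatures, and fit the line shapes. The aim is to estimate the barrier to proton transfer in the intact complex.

Samples will contain 10 mg of complex, treated at −70 °C with 1 equiv of 4 M HCl in dioxane. In a known complex of this kind, that treatment protonates nitrogen without breaking Ag–P. Triflic acid is excluded because it protonates that complex at phosphorus and ejects silver, so fitted rates could describe the wrong molecule.

Before fitting, each sample must show an N–H resonance and a new silver-coupled ³¹P signal under proton decoupling. A featureless signal will be re-examined at −60 and −50 °C. A phosphorus singlet accompanied by a P–H proton doublet near 500 Hz will end use of this preparation.

Conversion may be partial, so populations will come from integration. Water and dioxane contents will be held constant because both can influence exchange.

Slow decomposition has been reported above −50 °C and could be confused with exchange effects. We will therefore fit only data from −70 to −50 °C, repeating the coldest spectrum afterwards to check integrity. If exchange is too slow to measure in that window, we will report an upper bound on the rate.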